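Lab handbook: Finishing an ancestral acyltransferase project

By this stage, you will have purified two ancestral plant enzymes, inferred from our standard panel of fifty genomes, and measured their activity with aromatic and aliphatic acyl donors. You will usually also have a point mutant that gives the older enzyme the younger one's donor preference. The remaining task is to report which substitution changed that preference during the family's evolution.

It is customary to name the successful mutation as the cause, but an assay cannot establish its date. A thin panel can make independent recent gains appear ancestral.

1. Expand the panel to all usable homologs, including transcriptomes and close outgroups. This matters most, because early-branching members within lineages can expose late gains.
2. Reconstruct the tree and both enzymes again, since the candidate list may change even if their activities do not.
3. Count each candidate's origins and check both nodes' posterior probabilities, because carriers confined to separate nested clades suggest convergence.
4. Rerun on increasingly large subsamples to check stability. With evidence from only one family, there is no established minimum.
5. Look for intermediate residues where codons differ by two or three nucleotides, as they may reveal later routes. Distance alone disproves nothing.
6. Assay revised candidates singly and together in the revised older enzyme, then repeat the best in another reconstruction, because effects can depend on background.
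7. Report a likely cause only if timing and effect both hold. Otherwise, claim sufficiency in that background and state that timing depends on sampling.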